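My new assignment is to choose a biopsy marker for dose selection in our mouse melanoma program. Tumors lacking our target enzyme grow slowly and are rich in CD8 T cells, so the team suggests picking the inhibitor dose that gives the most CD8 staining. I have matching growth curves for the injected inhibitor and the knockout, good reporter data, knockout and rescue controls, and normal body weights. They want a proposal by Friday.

A CD8 marker assumes that the drug works the way the deletion does, and nothing in my folder shows that. The deletion is confined to melanoma cells, while injections also expose leukocytes and marrow. Reporter and rescue data speak to the pathway and target, and a mouse can be immunosuppressed at normal weight.

Acriflavine is the warning here. It can clear these same checks yet cut tumor leukocytes by about half and work without adaptive immunity, while Ago2 deletion increases them severalfold and requires it. If our compound behaves similarly, maximizing CD8 staining could select the least active dose.

1. I'll list the compound's other activities. Anything that harms dividing cells, such as topoisomerase inhibition, makes a reversal more plausible.
2. I'll put most of our effort into comparing drug with vehicle, and knockout with wild type, in immunocompetent and Rag2-deficient mice. For each pair, R is mean tumor volume with the intervention divided by mean control volume.
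3. I'll test the intervention-by-host interaction on log volumes. If R nears 1 in deficient mice, the benefit needs adaptive immunity. If it stays equally low, it doesn't, though innate cells might contribute.
4. I'll count CD45+ cells and subsets per milligram around day five, when size confounds less, and at later times.
5. If counts drop, I'll look at blood, spleen and drug-treated knockout tumors. Losses there would point beyond the target in cancer cells, though they wouldn't separate off-target toxicity from inhibition of the host's enzyme.
6. I'll pursue the marker only if immune dependence and infiltration direction both match. Otherwise, our mechanism rests on genetics, and we should assess another compound before any checkpoint combination.

The evidence for reversal is limited to one model and dose, and other groups' results are mixed. Friday's proposal will therefore make CD8 staining conditional on these tests in our melanoma.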